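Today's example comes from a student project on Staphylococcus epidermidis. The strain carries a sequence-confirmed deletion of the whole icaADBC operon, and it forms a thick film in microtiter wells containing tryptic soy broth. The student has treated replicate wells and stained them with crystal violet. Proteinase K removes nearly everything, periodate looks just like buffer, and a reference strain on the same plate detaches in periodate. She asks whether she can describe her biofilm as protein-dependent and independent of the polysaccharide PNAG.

Recall when this pattern deserves suspicion. In a strain that makes PNAG, periodate can leave the film standing even though PNAG supports it, probably because the sugar rings open without the backbone breaking. The same film may also need protein, and a well-behaved reference tells you nothing about that possibility. Some labs see this resistance and others do not, so with such strains you should check by running periodate beside dispersin B, the enzyme that cleaves PNAG.

Now look at her genotype. The ica operon encodes the machinery for making PNAG, and she has deleted it. There is no PNAG for periodate to miss, so we can read her plate in the ordinary way.

First, confirm that the untreated wells stain well above the blank, because you cannot measure the loss of a film that was barely there. Hers is thick.

Second, confirm the treatments. Washed wells should have received proteinase K at 100 µg/ml in 20 mM Tris with 100 mM NaCl at pH 7.5, or 10 mM sodium metaperiodate in 50 mM acetate at pH 4.5. Both incubations run for two hours at 37°C, and each needs its own buffer control.

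Third, subtract the blank from every crystal violet reading.

Fourth, divide each treated mean by its control mean, subtract that ratio from one, and multiply by one hundred. This gives the percentage removed.

Fifth, compare that figure with the spread among replicates and with the reference. Her protease effect is large, her periodate effect is indistinguishable from buffer, and the reference shows that the periodate was active.

Finally, write the conclusion. Under these growth conditions, the biofilm is protein-dependent and PNAG-independent. The protease supports the first claim and the deletion secures the second. She can report it without ordering another enzyme.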